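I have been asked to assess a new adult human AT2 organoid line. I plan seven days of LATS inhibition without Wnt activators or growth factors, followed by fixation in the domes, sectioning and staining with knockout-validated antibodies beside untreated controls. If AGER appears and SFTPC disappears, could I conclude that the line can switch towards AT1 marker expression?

Antibody specificity is the obvious worry, but knockout validation covers that.

I also notice that this is the most forceful recipe available, and driving a process to its limit can reduce the usable output. With these organoids, withdrawal plus LATS inhibition can produce unhealthy, tight structures that are damaged during dissociation. Anyone needing live single cells should add the inhibitor to complete expansion medium instead.

That loss, however, needs a step in which living cells are pulled apart. Mine will be fixed where they grew, so none has to survive digestion.

I'll run the withdrawal recipe as written, fix on day seven and stain both groups together. Gaining AGER and losing SFTPC relative to the controls would show that this line makes the marker switch under these conditions, and I'll report exactly that.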